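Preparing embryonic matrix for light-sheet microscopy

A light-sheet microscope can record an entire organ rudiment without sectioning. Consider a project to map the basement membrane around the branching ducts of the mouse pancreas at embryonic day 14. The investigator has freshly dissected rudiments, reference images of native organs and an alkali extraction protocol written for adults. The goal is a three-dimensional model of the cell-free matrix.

The customary adjustment is to weaken or shorten the extraction, but embryonic matrix can collapse even under mild conditions once its supporting cells are gone. The microscope would then record a compacted mass with broken basement membranes.

The remedy is to crosslink the organ while it is intact. Aldehydes would fix the cell contents too. The carbodiimide EDC, which couples carboxyl groups to amines, is thought to remain outside intact cells, so it must precede anything that disrupts membranes.

Dissolve EDC hydrochloride at 0.96 mg/mL (5 mM) in 0.1 M MES, pH 4.7, just before use, avoiding Tris and EDTA. Immerse the rudiments for 5 minutes at room temperature. Follow with 30 minutes in acetone, renewed midway, roughly 8 minutes in 10 mM NaOH until transparent, and 30 minutes with about 500 U DNase I at 37°C. Agitate during each treatment and rinse in ultrapure water afterward. Finish with three days in PBS containing antibiotics.

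Support for shape preservation is qualitative. Before modeling, check duct spaces and laminin continuity against native and uncrosslinked specimens, and verify cell removal.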